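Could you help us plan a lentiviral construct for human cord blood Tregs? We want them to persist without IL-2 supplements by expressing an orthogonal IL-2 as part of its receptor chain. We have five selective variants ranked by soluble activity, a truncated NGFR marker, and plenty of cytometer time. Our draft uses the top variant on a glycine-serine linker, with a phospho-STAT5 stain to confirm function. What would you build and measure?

I would widen the panel before committing. With one orthogonal IL-2 pair in cultured mouse Tregs, the weaker soluble ligand makes the fusion that sustains cells, while the stronger one's fusion can give a positive stain yet support them poorly. The reason is unknown and the order in human cells is open, so let your cells settle it.

Put variants from both ends of your ranking on a shared set of linkers, including glycine-serine and CD25-derived ones. Linker preference differs between ligand–receptor pairs, so a single linker could hide your best ligand.

Keep marked and unmarked cells together and wash out IL-2, alongside receptor-only, starved and fed controls. Your deciding number is the NGFR-positive fraction on day five of withdrawal divided by that on day one. Read phospho-STAT5 in both populations, since a fusion that also feeds unmarked cells can flatten this ratio. Confirm promising candidates with Bcl-2 staining and dye dilution.

Advance the construct that enriches best while leaving unmarked cells unstimulated, wherever its ligand sits on your list.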